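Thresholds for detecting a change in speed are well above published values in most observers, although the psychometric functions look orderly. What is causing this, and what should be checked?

My best bet is a mismatch between your task and the published one. Orderly functions in most observers suggest that they are doing the task properly and that something systematic is shifting the thresholds. I'd check these causes in order.

- The benchmark may measure something else. The familiar Weber fractions of 5 to 7% come from practised observers comparing separate steady speeds, and thresholds for changes within continuous motion can be several times higher, depending partly on scoring. Compare with studies using a similar step or ramp, speed and duration.
- The threshold definitions may differ. Check the performance level and whether the change is expressed as the full step or the deviation from the mean, which alone gives a factor of two. If one interval stays at V and the other steps from V − d to V + d, use d/V for comparison with ordinary discrimination, since observers may simply compare end speeds. Dividing the full step by the starting speed turns 0.20 into 0.50. For yes/no data, calculate d-prime, because cautious responding inflates thresholds.
- The stimulus may make the change hard to see. Gradual ramps, unpredictable timing, brief segments, low contrast and peripheral viewing can all hurt. Try a central, high-contrast step with about 500 ms on either side.
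- Observers may need practice. If thresholds fall between early and late blocks, give a few hundred trials with feedback before measuring.
- The displayed change may be smaller than intended. Log positions and frame times, and check the assumed refresh rate, degree conversion and any pixel rounding or smoothing.

Start with the definitions and the early versus late comparison, which need no new data. Then run two or three observers, including a practised one, on both your task and ordinary two-interval speed discrimination with the same stimulus, using about 150 trials each. If discrimination is around 5 to 10% while change detection stays high on the same scale, the elevation is probably a real property of the task. If only the novices are poor at both, suspect training, and if everyone is, suspect the stimulus or display.

Should it remain unclear, replicate one published condition exactly, then move towards your design one feature at a time.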